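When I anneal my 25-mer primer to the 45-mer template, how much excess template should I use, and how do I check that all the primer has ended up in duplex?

Use a 1.2-fold molar excess of template, assuming the primer carries the label. That covers ordinary concentration errors without leaving much single-stranded DNA to compete for polymerase. Check the result on a native gel.

1. Measure both stocks by A260 using their own extinction coefficients, correcting for any dye.

2. Mix 10 µM primer with 12 µM template in 10 mM Tris at pH 7.5 to 8, 50 mM NaCl and 0.1 mM EDTA. For radiolabeled primer, 0.1 to 1 µM at the same ratio works well. Leave out magnesium while heating.

3. Heat at 95 °C for 3 minutes, then cool to room temperature over about an hour in a thermocycler or a heat block lifted out of its heater.

4. Run the duplex beside primer alone on a 12 to 15% native polyacrylamide gel in TBE. Use glycerol loading buffer, don't heat the samples, and keep the gel cool at about 8 to 10 V/cm.

5. Image the label and aim for at least 95% in the slower duplex band. For unlabeled DNA, stain with SYBR Gold and add a template-only lane, since the excess will show as its own band.

If free primer remains, the likeliest cause is an inaccurate stock concentration. Anneal small samples at template ratios of 1, 1.2, 1.5 and 2, and use the lowest that shifts all the primer. If extra template doesn't help, suspect a hairpin or poor oligo quality. PAGE-purified oligos are worth having, particularly the 45-mer. With a radiolabel, also make sure the fast band isn't leftover ATP.

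For polymerase work, add a functional check by incubating with excess enzyme and 100 µM of each dNTP for 5 to 10 minutes. On a denaturing gel, 90 to 95% or more should be extended. Primer that anneals but won't extend may have a damaged 3' end.

Store the duplex in aliquots at -20 °C, and take its concentration as that of the primer.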